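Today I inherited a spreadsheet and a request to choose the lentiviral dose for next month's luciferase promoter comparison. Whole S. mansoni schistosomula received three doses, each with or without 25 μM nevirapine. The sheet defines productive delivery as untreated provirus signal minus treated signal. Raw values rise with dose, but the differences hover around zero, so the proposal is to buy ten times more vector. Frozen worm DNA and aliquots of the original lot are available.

Before recommending a purchase, I have to question that subtraction. It assumes that whatever remains under nevirapine is background. In whole schistosomula, however, treated and untreated values can be roughly equal despite real integration. Subtracting one from the other would then erase the very quantity I need, at any dose. Nevirapine's independence from metabolic activation does not guarantee that it reaches its target, and another drug class is no dependable remedy.

I will drop the difference column and rebuild the dose comparison.

First, I need a proper baseline. Fresh larvae will get each dose of DNase-treated vector, either active or held at 65°C for two hours. Early and late cDNA, measured 24–48 hours later, should be close to background with the heated material.

Next comes the ranking. Using two independent sets of retrotransposon anchors, I will preamplify vector-to-host fragments and quantify them by vector-specific qPCR. Dividing those copies by the copies in equally diluted, unamplified DNA gives relative provirus. A useful dose must clearly beat its heated partner with both sets.

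Then I will sequence junctions, starting with the frozen DNA. I will keep reads containing the vector end and 30 or more uniquely mapped host bases at mapping quality 30, discard duplicates, and combine sites within 250 bases. Those with the long terminal repeat's final CA directly against host DNA get their own count. They will probably be a small minority, so I cannot call the whole signal intact provirus.

The nevirapine values stay as an exploratory observation. Support for this drug behavior is limited, and a partial effect could be missed. Running our stocks in mammalian cells will reveal a dead reagent, although it cannot show activity inside worms.

I will recommend the lowest dose with heat-sensitive signal, authentic junctions and enough luciferase in a separate expression test. If the signal survives heating or junctions are absent, I will investigate plasmid and unintegrated DNA before we spend anything.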